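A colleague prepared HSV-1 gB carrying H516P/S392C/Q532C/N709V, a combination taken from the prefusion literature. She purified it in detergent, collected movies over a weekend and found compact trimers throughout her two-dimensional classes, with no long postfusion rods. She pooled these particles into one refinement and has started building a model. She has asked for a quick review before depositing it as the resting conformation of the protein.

Compact, uniform classes arise whenever a construct cannot reach the postfusion form, including when it stalls partway there. This combination stalls in the primed intermediate. Closed and postfusion gB both need straight central helices, so H516P probably penalizes both and favors the kinked state between them. Q532C does not rescue closure, because it lies down the helix in the direction that the 392 loop travels on opening.

The deposition should wait for three steps.

1. She should subclassify in three dimensions and inspect the apex. Splayed helices kinked near 511, a lowered domain II and weak density around residues 90–105 identify primed gB.
2. She should express tagged wild-type residues 31–904 behind a signal peptide in human suspension cells, and solubilize them in DDM/CHS at pH 8. Most particles, around 80%, should be closed, although she must count her own.
3. She should compare the two maps, using straight, bundled helices and a sealed apex as the test of closure.

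The resting model should come from wild type. Where uniformity matters, proline-free S392C/A527C locks the closed geometry.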